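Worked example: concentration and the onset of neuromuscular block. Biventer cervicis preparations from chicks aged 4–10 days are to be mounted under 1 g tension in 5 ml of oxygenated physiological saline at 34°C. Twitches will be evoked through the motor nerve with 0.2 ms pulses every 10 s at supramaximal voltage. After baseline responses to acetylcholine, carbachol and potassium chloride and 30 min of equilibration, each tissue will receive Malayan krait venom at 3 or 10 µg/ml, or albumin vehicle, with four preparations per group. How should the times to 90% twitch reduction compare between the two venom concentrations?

Let's follow the venom first. We add 15 or 50 µg to the 5 ml bath, and it diffuses into the muscle to reach the endplates. Krait venom contains postsynaptic toxins that occupy nicotinic receptors and presynaptic phospholipases that disable transmitter release. Some could be lost to glass or nonspecific tissue binding, but erasing a threefold concentration difference would take implausibly selective loss. Even the lower dose should supply toxin in large excess over the receptors in this small muscle.

Next we follow the signal from pulse to nerve, acetylcholine, receptor and twitch. Could the pulse bypass the junction and excite the fibres directly? If that contributed more than 10% of the starting twitch, we would never reach 90% reduction. However, 0.2 ms pulses applied over the nerve-bearing tendon strongly favour the nerve, and direct stimulation normally needs longer pulses delivered over the muscle belly. Supramaximal here just means that all the motor axons are recruited. We can confirm that tubocurarine abolishes the twitch and then wash it out, but there is no particular reason to expect a residual response.

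Finally, we turn the trace into a time. Diffusion and the lag in presynaptic toxin action could set a minimum delay, bringing the two groups closer together. To remove the difference, that delay would have to dominate at both doses. Chick muscle is very sensitive to postsynaptic toxins, though, and their binding speeds up with concentration. Fatigue should be slight at one twitch every 10 s, and the vehicle tissues will show any drift.

So we expect 10 µg/ml to reach 90% twitch reduction sooner than 3 µg/ml. Both should produce essentially complete block, roughly over tens of minutes, while vehicle twitches remain close to baseline. The time will probably shorten by less than the 3.3-fold concentration ratio, because part of the delay does not depend on dose.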